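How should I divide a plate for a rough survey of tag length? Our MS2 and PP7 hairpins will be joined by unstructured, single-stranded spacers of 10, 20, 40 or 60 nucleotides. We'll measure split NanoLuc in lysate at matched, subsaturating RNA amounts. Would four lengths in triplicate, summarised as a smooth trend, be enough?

Widely spaced samples can miss an oscillation, and connectors can produce one when they hold their ends at an angle that changes with length. This requires a structure stiff enough to transmit twist.

A rigid junction with a self-pairing spacer has that structure. There, some 8 extra nucleotides can switch the light off despite flexible protein linkers, and some 18 return part of it. The likely explanation is a half turn followed by a full turn, at two nucleotides per base pair.

Your spacers are unstructured, so the hairpins can swivel and no length locks them facing apart. There is no helical period for your sampling to miss. Use the four lengths in triplicate with your normal controls, divide by the no-RNA signal, and plot the trend against nucleotide count.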